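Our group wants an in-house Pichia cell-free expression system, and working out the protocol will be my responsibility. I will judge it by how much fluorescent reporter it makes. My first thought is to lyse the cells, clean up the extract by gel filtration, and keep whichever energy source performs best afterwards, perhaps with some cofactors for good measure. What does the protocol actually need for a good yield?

My first thought would probably lead me to creatine phosphate with creatine kinase, the expected winner in filtered lysate. I would miss that fructose-1,6-bisphosphate makes about twice as much protein as that system in crude Pichia lysate. The switch could come from filtration or from differences in reporter, readout or batch, but I can choose without settling that. Extra cofactors are no insurance either, since NAD lowers the crude yield. Nothing here requires a column, so I will keep the lysate crude, use 40 mM fructose-1,6-bisphosphate and add no NAD.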